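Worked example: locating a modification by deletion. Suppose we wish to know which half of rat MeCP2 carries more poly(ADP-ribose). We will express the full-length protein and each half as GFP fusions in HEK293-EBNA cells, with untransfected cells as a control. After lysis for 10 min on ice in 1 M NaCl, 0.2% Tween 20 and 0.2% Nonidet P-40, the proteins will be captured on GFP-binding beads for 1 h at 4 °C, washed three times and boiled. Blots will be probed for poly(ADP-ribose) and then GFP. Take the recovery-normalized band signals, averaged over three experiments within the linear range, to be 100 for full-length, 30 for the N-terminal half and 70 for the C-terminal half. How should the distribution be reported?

I first want to know whether the polymer on the blot reflects what was in the cells. Poly(ADP-ribose) can turn over within minutes at 37 °C, and this procedure takes over an hour without stated PARP or PARG inhibitors. However, cold slows enzymes by roughly tenfold or more, lysis dilutes NAD and the enzymes by perhaps tens of times, and 1 M salt disrupts the DNA binding that activates PARP1. New synthesis should be slight. Some degradation could occur, but uniform loss leaves the ratio unchanged. To turn a true tie into 30:70, the N-terminal half would need to retain less than half as much of its polymer as the other, and I see no particular reason for that.

Next I consider whether the signal belongs to something else. High salt should strip most associated proteins and noncovalently bound polymer, and automodified PARP1 runs at about 116 kDa and above, well clear of half-length fusions of roughly 55 kDa. Untransfected cells don't test modification of GFP itself, so a GFP-only lane would be useful. Still, an equal tag contribution would only narrow the apparent difference between the halves.

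Finally, I ask whether cutting the protein changes its modification, since fragments can localize or meet PARP1 differently. Here the halves sum to the full-length value, 30 plus 70 against 100. Compensating gains and losses could produce that, but roughly independent modification is the simpler explanation. Bead capacity and unequal expression are dealt with by normalizing to recovered GFP.

I would report that both halves are modified, with about 70% of the poly(ADP-ribose) signal on the C-terminal half and 30% on the N-terminal half, a roughly 2.3-fold difference, and that together they account for the full-length signal. These are shares of antibody-detected polymer on fusions in HEK293-EBNA cells, and they don't distinguish more modified sites from longer chains.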